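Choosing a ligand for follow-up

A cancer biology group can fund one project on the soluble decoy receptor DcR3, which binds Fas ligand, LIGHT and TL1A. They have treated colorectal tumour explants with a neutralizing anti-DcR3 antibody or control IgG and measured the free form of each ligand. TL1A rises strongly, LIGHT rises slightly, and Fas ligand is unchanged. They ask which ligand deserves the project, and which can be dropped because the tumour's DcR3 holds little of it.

Ranking the candidates by their rises assumes that the antibody frees them equally well. Ignoring turnover, each rise is approximately the bound pool multiplied by the fraction displaced. That fraction can be high for one ligand and near zero for another, even when their binding sites overlap. The group could therefore discard the most heavily sequestered ligand. The decision should wait for the following work, of which the displacement test in steps 1 to 4 matters most.

1. Coat plates with recombinant DcR3 and block them. Load each ligand in separate wells, initially at 2 ng/ml for two hours at room temperature. The ligand must go first, because the reverse order measures only prevention of binding.
2. Incubate for about six hours with ligand alone, ligand plus isotype IgG, or ligand plus anti-DcR3. Hold the ligand concentration fixed and titrate the antibody around the explant exposure.
3. Wash, and detect what remains with biotinylated anti-ligand antibody and streptavidin-HRP. Bound ligand must give a clear signal below saturation.
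4. Subtract background and calculate the fraction displaced as 1 − (antibody signal / isotype signal).
5. Validate each free-ligand ELISA. Anti-DcR3 spiked into the standards should leave the curve unchanged. Excess DcR3 should drive the signal toward background, leaving a free fraction of about Kd / (Kd + R), where R is the molar concentration of receptor sites. These checks cannot substitute for the displacement test.
6. Sort the candidates. A displaced ligand that rises has support for sequestration, although its pool size is unknown. A displaced ligand that stays flat may have a small pool or be cleared quickly. An undisplaced ligand that stays flat remains a candidate.
7. Resolve any resistant ligand with a validated displacer, direct measurement of its complexes, or DcR3 depletion before allocating the project.

Selective release rests on evidence from one antibody against another immobilized receptor, and its extent in tissue is unknown. It must therefore be tested for each combination. For now, TL1A is a reasonable lead, but Fas ligand cannot be dropped.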